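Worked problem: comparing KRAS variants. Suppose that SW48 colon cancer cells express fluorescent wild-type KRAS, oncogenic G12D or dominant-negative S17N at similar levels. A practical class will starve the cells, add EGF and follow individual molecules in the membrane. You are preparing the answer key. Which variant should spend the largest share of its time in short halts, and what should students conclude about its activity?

It is tempting to copy the order of activity and put S17N last. In these cells after EGF, however, S17N halts more than both wild-type and oncogenic KRAS, probably because it clings to its activator SOS1, which is itself often trapped. It remains inactive. Halting broadly follows activation among the other two variants, but extending that rule to S17N would label the least active protein the most active.

Because the ranking varies from one laboratory to another, run the exercise before marking it. Starve the cells of serum for 1 hour, and track about 20 per variant before and 3.5 minutes after 10 nM EGF. Calculate halted time as a fraction of tracked time. Where S17N clearly exceeds starved, unstimulated wild-type, give the class that wild-type sample as its reference, and establish activity with a pull-down for GTP-bound KRAS.

In the key, list S17N as the expected highest in trapping and lowest in activity. Credit any ranking that a student's tracks support, and deduct marks for calling S17N active on the strength of its halts.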